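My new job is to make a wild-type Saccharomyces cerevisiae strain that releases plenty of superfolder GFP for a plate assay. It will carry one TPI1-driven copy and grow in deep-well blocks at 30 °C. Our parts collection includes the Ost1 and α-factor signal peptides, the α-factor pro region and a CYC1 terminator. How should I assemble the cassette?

I'm tempted to take the best part for getting into the endoplasmic reticulum and attach the best part for getting out. But accelerating a step raises output only if that step is holding things up, and any extra component can have effects further along.

Ost1 gives me cotranslational entry. The pro region would hasten exit, though bulk flow is probably adequate already. Its real value to this GFP is rescuing entry behind the posttranslational α-factor signal, which I wouldn't be using. It also carries an unexplained penalty: the Ost1 hybrid suffers heavier Vps10-dependent loss to the vacuole. I could end up with roughly a third of the yield, though that figure is only inferred.

I'll therefore put mature GFP straight after Ost1, preserving the signal peptidase site, with no pro region, Kex2 site or spacer. Because experience differs between labs, I'll make a single-copy hybrid strain alongside it and immunoblot both cell and medium fractions. Should the assay later need a red protein, I'll test both leaders and the complete α-factor leader for yield and clean cleavage before choosing.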